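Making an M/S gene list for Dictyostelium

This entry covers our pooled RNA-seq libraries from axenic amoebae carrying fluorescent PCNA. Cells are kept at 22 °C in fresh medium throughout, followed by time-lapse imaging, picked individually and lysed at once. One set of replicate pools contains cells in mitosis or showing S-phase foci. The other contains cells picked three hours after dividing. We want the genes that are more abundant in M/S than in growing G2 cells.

1. Check the culture history. After cold-shock release, the first division poorly reflects normal M/S expression, so one would use the run-up to the second. These cells stayed at 22 °C and were staged individually, so their labels can be used directly.

2. Compare the M/S pools with the G2 pools by ordinary differential expression, because they contain the very states of interest.

3. Keep genes significantly higher in M/S after false-discovery correction, since thousands of genes are being tested together.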